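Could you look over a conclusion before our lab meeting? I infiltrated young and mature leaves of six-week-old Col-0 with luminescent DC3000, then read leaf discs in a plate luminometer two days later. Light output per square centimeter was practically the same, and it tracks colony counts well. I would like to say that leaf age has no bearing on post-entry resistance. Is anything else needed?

Yes, infiltrate an existing coronatine-deficient strain alongside its wild-type parent first. Wild-type DC3000 can grow equally at both ages while the mutant grows more in young leaves, probably because coronatine suppresses salicylic acid defenses. A luminometer inherits that blind spot.

Match starting loads and measure at 48 hours, plating both strains if your mutant lacks the reporter. Calculate young minus mature mean log₁₀ load for each, and test the age × strain interaction. A positive difference only with the mutant reveals hidden mature-leaf resistance. Labs disagree on this effect, so let your own comparison decide.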